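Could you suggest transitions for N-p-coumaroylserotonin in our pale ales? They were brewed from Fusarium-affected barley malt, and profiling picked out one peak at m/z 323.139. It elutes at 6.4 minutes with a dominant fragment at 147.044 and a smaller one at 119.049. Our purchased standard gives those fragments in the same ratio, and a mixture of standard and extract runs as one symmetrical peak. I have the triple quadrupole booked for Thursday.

The fragment at 147.044 comes from the ale itself, and it is the coumaroyl ion your assignment requires. Trouble arises when this precursor in infected-malt beer gives cinnamoyl at 131.050 instead, revealing an isomer with the extra oxygen on its amine half. Your peak matches the standard in both acyl ion and retention, so develop the assay normally. Tune on the standard, quantify with 323.1 → 147.04, and qualify with 323.1 → 119.05. Prepare matrix-matched calibrators and run your usual blanks and recovery samples on Thursday.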